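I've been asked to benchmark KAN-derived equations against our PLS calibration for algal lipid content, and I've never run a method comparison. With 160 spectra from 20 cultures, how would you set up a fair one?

Use nested cross-validation grouped by culture, with identical folds for both methods, and score the final exported KAN equation. Spectra from one culture are related, so you have closer to 20 independent samples than 160.

1. Decide beforehand what counts as a win. Use RMSE in lipid units and choose a worthwhile improvement, perhaps 10 to 15%. Check the reference assay's repeatability, since PLS may already be near that limit.

2. Make five outer folds of four cultures each, balanced for lipid range and growth conditions. Repeat with three different allocations.

3. Tune using four grouped inner folds within each training set. Scaling, band selection and compression must all be fitted there, or test information leaks in.

4. Refit PLS in every fold, trying 1 to 12 components. Offer both methods the same preprocessing options, starting with your current recipe.

5. Keep the KAN small. Start with three to six PLS scores, one to three hidden nodes, cubic splines and three to five grid intervals. Also try Chebyshev edge functions, which give a formula without conversion. Include quadratic regression on the same scores to see whether simple curvature does equally well.

6. Automate the equation step. Fix the pruning rule and a short function library. Pass the whole training set through just before converting, since pykan uses its latest cached activations, then refit the constants for about 200 steps without the sparsity penalty. Run five to ten seeds, choosing among them without looking at the outer fold. Conversion can give very different equations even with a fixed seed, so in one fold repeat three seeds, including the chosen and the worst, about six times each.

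7. Evaluate each equation from its exported text at full precision. Record the network's score and the equation's R² against the network's predictions too, so you can tell poor learning from poor conversion, and count failed runs.

8. Report RMSE, bias, spread within and across seeds, and equation length. Plot the paired errors for all 20 cultures, and bootstrap whole cultures for an approximate interval on the difference.

Save every equation, and every prediction with its culture, fold and seed, so later questions don't require retraining. If the calibration must handle new strains or reactors, hold those out instead.

If the difference is within the uncertainty, keep PLS, which is easier to maintain. If KAN wins, refit on everything, check the new equation against its network, freeze it and confirm it on fresh cultures.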